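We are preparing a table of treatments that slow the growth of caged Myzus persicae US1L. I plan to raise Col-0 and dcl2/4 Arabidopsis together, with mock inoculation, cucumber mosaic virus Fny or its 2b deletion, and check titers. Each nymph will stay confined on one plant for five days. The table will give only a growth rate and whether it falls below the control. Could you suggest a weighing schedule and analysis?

Weighing will do this job. It becomes misleading when people use the mutant to explain normal infection, because both viruses slow growth in dcl2/4 while only the deletion virus deters feeding. That question requires feeding recordings and recovery tests. Your table reports only net growth under confinement, which the balance measures whatever the cause.

Keep your six treatments in one batch, randomize their positions and verify titers as planned. Allow at least 24 one-day-old nymphs per treatment. Weigh each immediately before caging and again five days later, working in the same order so that the intervals agree.

For each aphid, subtract the natural logarithm of its starting weight from that of its final weight and divide by five. Compare each virus treatment with the mock of the same genotype, allowing for multiple comparisons.

Tabulate the mean rates and their differences from mock, with confidence intervals, and label the outcome as reduced growth. Go ahead with the weighing alone.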